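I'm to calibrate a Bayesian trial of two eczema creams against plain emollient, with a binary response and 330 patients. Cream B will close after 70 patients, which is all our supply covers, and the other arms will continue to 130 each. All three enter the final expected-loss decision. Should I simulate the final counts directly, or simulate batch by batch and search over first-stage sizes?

An arm that closes early yet remains selectable makes me pause. If measurement ends because an estimate looks decisive, lucky values can be preferentially preserved. That probably explains why dropping by expected loss can inflate familywise error at a fixed total, and why it calls for a larger first stage before stopping is tuned.

But that requires outcomes to influence who keeps recruiting. Cream B ends at 70 however well or badly it does. Its estimate will be noisier, and a fixed-size simulation captures that fully. Simulating in batches would give the same distribution of final counts.

I'll take the direct route, drawing binomial responses for 70, 130 and 130 patients and applying the final rule. I'll run 5,000 trials under the null and 5,000 under the alternative, and check error and power as usual.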